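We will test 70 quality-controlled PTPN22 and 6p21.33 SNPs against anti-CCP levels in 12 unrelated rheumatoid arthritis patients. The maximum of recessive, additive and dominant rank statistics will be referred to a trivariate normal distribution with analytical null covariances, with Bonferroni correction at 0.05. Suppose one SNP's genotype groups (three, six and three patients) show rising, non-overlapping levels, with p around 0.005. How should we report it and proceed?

My first instinct is to compare 0.005 with the Bonferroni threshold of 0.05/70, or 0.00071, and call this nonsignificant. But if that were wrong despite clean genotypes and correct covariances, which step would have failed? I suspect the normal tail, because these data are as extreme as those genotype groups allow, yet the p-value is modest.

I can check by counting. Twelve distinct values can be divided into groups of three, six and three in 18,480 ways. Only one gives perfectly rising levels, and one gives perfectly falling levels. The additive rank statistic is then about 3.06 standard deviations, while the dominant and recessive statistics can reach only about 2.50. Only those two arrangements attain the observed maximum, so the exact two-sided MAX3 p-value is 2/18,480, or 0.00011. The approximation is roughly 45 times too large, enough to reverse the decision. Indeed, a standardised linear rank statistic from twelve people cannot exceed about 3.32, so the planned test could never reach your threshold.

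I also wonder whether ancestry or assay batch could produce the ordering. Permutation would not fix that, and it needs checking, though nothing given points to it. More concretely, a 6p21.33 hit could well be tagging HLA-DRB1 shared-epitope alleles, which would change its interpretation.

I would report the exact p-value of 0.00011, Bonferroni-adjusted to about 0.008, as significant in this sample, alongside the planned asymptotic result and the reason for departing from it. I would recompute all 70 SNPs by exact permutation, preserving any ties at the assay limits, so that the change is not selective. Then I would show the twelve individual values and seek independent replication with ancestry adjustment and HLA typing, expecting a smaller effect and making no causal claim yet.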